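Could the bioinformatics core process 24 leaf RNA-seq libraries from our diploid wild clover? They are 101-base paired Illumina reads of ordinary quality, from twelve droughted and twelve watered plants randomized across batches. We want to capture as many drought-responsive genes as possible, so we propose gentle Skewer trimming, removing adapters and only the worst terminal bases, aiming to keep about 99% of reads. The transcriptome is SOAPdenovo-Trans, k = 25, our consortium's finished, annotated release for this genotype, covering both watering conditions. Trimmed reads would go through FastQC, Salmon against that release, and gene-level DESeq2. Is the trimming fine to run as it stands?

The main concern with gentle trimming is that it leaves some sequencing errors in the reads. That matters in de novo assembly, where erroneous k-mers complicate the graph and can fragment transcripts. Here, however, the SOAPdenovo-Trans assembly is a finished release. These reads will only be quantified against it, so neither their trimming nor their errors can change its contigs, and the assembly's k of 25 places no demand on the trimming.

The next question is whether residual errors could disturb quantification. Salmon seeds its mappings with exact matches and tolerates mismatches when scoring them. Paired 101-base reads of ordinary quality offer plenty of good seeds, and adapters, which could lower mapping scores, are being removed. Harder trimming would shorten or discard usable reads, making related genes harder to distinguish and costing counts for weakly expressed ones. Very short remnants can map ambiguously, but they should be rare when so little is cut.

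The reference could limit discovery if it lacked drought-induced transcripts or came from a divergent plant, but it covers both watering conditions in this genotype. Diploidy removes the problem of assigning reads among homoeologs, and gene-level summaries absorb much of the isoform ambiguity. Any remaining gaps would not be repaired by different trimming. Finally, with twelve plants per condition randomized across batches, differences in read quality are unlikely to masquerade as a drought response, and FastQC should reveal an unusually poor library.

None of these risks gives a reason to change the plan. The gentle Skewer trimming is very likely well suited to the goal and is fine to run as it stands.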